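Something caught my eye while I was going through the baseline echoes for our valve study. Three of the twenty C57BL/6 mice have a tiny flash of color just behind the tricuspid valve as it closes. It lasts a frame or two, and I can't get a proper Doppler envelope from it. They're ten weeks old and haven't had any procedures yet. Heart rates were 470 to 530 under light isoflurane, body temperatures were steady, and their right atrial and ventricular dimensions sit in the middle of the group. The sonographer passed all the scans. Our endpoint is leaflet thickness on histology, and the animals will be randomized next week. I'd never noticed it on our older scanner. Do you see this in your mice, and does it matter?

This sounds like trivial physiological tricuspid regurgitation or simple valve closure backflow, and it shouldn't matter for your study. Both are recognized findings in healthy mice on high-frequency color Doppler.

As the leaflets close, they push a little blood back toward the atrium, producing a flash that is too brief and small to give a proper spectral envelope. Meaningful regurgitation usually persists through much of systole, extends well into the atrium, and, when substantial, eventually enlarges the right heart. Your mice have normal chambers and were scanned at good heart rates and stable temperatures. The newer scanner probably shows it because of better color sensitivity, a higher frame rate, or different default filtering.

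I'd keep all twenty and randomize next week as planned. The three don't need repeat scans or separate stratification, and a closing flash is no reason to expect thicker leaflets on histology.

A few small things will make the follow-up echoes easier to interpret:

- Record the finding as trace at baseline and keep the loops, so nobody later mistakes it for new disease.
- Save the color gain, velocity scale, and wall filter as a preset, because all three change apparent jet size. Stay with this scanner and the same anesthetic conditions throughout.
- Decide now what will count as regurgitation, such as a reproducible jet lasting most of systole with a measurable envelope, and have the reader score it blind to group.

Expect these flashes to come and go between sessions, including in controls, since a slight change in probe angle is enough to catch or miss one.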